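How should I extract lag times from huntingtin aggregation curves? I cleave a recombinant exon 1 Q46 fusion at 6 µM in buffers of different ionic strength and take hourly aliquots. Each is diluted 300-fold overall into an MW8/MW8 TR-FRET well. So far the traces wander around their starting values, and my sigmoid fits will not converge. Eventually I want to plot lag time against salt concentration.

Your wells hold only 20 nM monomer equivalents even at complete aggregation, below this assay's floor of roughly 40 nM. Those traces cannot give lag times. Dilute sixfold overall instead, giving 1 µM, with 1 ng donor and 10 ng acceptor antibody per 6 µl. Titrate fully aggregated material twofold to check your own floor and proportional range, which should cover about two log units. Even then, the first few percent of aggregation will be invisible. To see that early phase, use washed electrochemiluminescence, where this pair reaches picomolar levels.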